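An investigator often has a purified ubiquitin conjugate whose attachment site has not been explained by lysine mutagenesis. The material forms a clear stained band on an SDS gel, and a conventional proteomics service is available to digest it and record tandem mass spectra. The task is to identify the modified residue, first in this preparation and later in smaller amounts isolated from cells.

Search for diglycine (114.0429 Da) on cysteine as well as serine, threonine and lysine, and avoid thiol reductants and iodoacetamide. Excluding thioesters as unstable discards findable sites, because an abundant conjugate can leave sufficient peptide after boiling, electrophoresis and trypsinolysis. Since the evidence is sparse, verify this locally with a ubiquitin-charged E2 and its active-site serine mutant.

Heat and prolonged mild alkali nevertheless cause losses. Solubilise scarce material in SDS at room temperature, and consider a short pH 5 digest, validated on those standards, before ruling out lability. Non-detection never proves absence.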